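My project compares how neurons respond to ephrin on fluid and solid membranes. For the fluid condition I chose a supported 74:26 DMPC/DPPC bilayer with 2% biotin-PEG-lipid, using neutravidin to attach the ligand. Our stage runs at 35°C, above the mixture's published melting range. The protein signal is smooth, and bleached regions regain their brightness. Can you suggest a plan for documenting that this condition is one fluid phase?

Your membrane's phase needs testing with the protein on it. Published ranges apply to bare lipids, and a few degrees above them, bound neutravidin appears able to create gel islands smaller than light microscopy resolves. The fluid between them stays continuous, so your observations would look the same either way.

Begin by making your blend alongside, say, 65%, 80%, 90% and 100% DMPC, the last being your fully fluid standard. Use one support type, anchor content and temperature, and verify comparable protein coverage from the fluorescence.

The highest priority is atomic force microscopy at 35°C. Capture fields around 3 µm wide on your uncoated blend, introduce neutravidin into the liquid cell at the loading the neurons will see, and capture them again after about an hour. Look for islands that appear only after coupling. To distinguish them from protein aggregates, examine coated DMPC as well, and warm and recool your sample to see whether they disappear and come back.

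Then give the labelled protein on every blend a short, even, circular bleach. Obtain D = 0.224w²/t from the spot radius w and recovery half-time t, and obtain the mobile fraction from R = (final − postbleach)/(prebleach − postbleach).

Graph D and R against DMPC content. Where D levels off and R is about one, the data fit a single fluid phase. Reduced D with unchanged R suggests obstacles in continuous fluid, and you will need repeats to see a difference that may be under a fifth. Where both decline, the fluid is breaking into separate pockets.

Pick your fluid condition comfortably inside the level region. Locate that region yourself, because the effect is known from just one lipid pair and linker, and the islands' gel character is inferred. Until then, claim only that ephrin is mobile in a connected fluid, with gel nanodomains possible.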